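At a glance, you might judge stem-cell-derived lung cells poor copies of real ones. But when both are cultured identically, the supporting fibroblasts that the real cells need make the derived cells lose their identity markers.

You might likewise decide that a Pseudomonas mutant can no longer be protected from antibiotics by indole. Yet its protective dose may simply have moved, possibly because the balance between defence and stress has changed. Both times, uniform treatment conceals an ability.

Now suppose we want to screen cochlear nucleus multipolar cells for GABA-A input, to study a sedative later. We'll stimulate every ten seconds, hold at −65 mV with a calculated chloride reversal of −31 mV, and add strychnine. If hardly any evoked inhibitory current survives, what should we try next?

We've given two receptors just one condition in which to show themselves, and that can make either seem absent. Voltage is our indole dose. GABA currents can reverse 10–15 mV below glycine currents, and some 30 mV below the calculated value. That's about where we're holding, so we could discard perfectly useful cells.

Nobody knows why, and not every lab sees it, so test your own cells. Step each from −105 to +15 mV, before and during strychnine, then confirm that gabazine removes the remainder. Correct for junction potential and series resistance, subtract to get the glycine curve, and find both reversals. Then choose cells by comparing slope conductances at −60 mV.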